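Under stress, many dividing cells in a dish slip into rest and then survive better. Anyone who labels cells only before treatment counts these converts as dividing, which lifts that group's survival and makes rest look barely protective. What I take from this reading is that a group's average can erase the very distinction under test.

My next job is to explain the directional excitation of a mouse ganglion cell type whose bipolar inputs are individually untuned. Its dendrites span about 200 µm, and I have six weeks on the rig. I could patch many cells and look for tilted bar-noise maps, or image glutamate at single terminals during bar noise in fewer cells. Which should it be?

Patching merges contributors that may be unalike, so their contrasts would fade. Every bar drives many overlapping terminals, making the current my mixed group. Timing differences would still show, but with no tilt I might wrongly declare the inputs interchangeable. Unlike cell fates, these differences cannot be recovered by watching longer. I need finer spatial resolution.

Models show that size, orientation or surround can supply nearly as much selectivity as kinetics while leaving no telltale postsynaptic pattern, though their prevalence in tissue is unknown. Imaging therefore gets the six weeks. I will keep regions small, use 20 µm bars at several angles, and extract each terminal's time course, half-maximum width and flanks. Then I will regress each against position along the preferred axis.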